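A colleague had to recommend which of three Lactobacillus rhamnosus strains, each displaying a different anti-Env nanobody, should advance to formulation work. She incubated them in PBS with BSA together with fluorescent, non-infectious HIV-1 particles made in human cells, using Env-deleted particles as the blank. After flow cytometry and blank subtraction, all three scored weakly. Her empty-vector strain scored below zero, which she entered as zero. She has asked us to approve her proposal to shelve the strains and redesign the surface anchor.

The negative empty-vector score is the telling detail. It means that Env-deleted particles labeled those bacteria more than Env-bearing particles did, so the blank overstates background and may have erased real capture by all three candidates. Deleting Env leaves the producer cell's glycoproteins in place. These probably engage bacterial lectins, which BSA cannot be expected to block. The redesign should wait for a repeat assay.

The essential change is to add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA during binding, in sample and control tubes alike. This competing sugar can lower Env-deleted binding severalfold while sparing nanobody capture. It is unsuitable for any nanobody that recognizes mannose.

She should normalize the particle stocks by p24 and test both on every candidate and the empty vector, initially with and without sugar. Each tube needs 3 × 10⁷ washed cells. A series spanning 2.5–20 µL of concentrated stock, at constant total volume, will identify a common dose that best distinguishes capture from both backgrounds. She can incubate for 4–5 hours at 4°C, wash twice with 1 mL of cold binding buffer, fix in 4% formaldehyde, and read the fluorescent percentage. Neither the timing nor the washing has been optimized.

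Support for this remedy is narrow, so she should verify it on her own strains. Sugar should bring Env-deleted binding to a similarly low level everywhere and leave the candidates' Env-bearing signals nearly intact. Stubborn background calls for a sugar titration or another competitor.

Each candidate's score should then be its Env-bearing percentage minus the empty vector's Env-bearing percentage, both measured in sugar. Her old empty-vector value cannot be reused, since sugar may raise it. All four readings should accompany each score.

Finally, she should stain the display tag separately. If only about a third of cells display a nanobody, a modest score may represent good capture. Those scores and stains together will show whether to advance a strain or revisit the anchor.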